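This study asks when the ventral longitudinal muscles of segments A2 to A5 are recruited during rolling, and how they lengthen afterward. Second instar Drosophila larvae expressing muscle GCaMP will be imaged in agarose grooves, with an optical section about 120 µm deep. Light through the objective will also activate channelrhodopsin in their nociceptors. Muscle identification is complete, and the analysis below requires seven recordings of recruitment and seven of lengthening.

We will schedule about forty-two rolls, since fourteen would probably provide only two or three lengthening views. Larvae roll toward the stimulated nociceptors, leaving the objective-facing muscles contracting into the bend about four times in five, whichever way they rotate.

Visible phase and direction will be counted separately before exclusions. Contracting views will supply onsets, and relaxing views will be analyzed independently for lengthening.

Because this yield is uncertain across preparations, we will review it midway. If relaxation remains scarce, we will activate the downstream Goro command neurons, which can reveal either phase.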